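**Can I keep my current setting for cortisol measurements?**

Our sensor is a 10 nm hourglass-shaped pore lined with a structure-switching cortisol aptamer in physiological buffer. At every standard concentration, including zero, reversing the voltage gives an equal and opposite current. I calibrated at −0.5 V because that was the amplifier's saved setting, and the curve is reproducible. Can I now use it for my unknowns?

**Best answer:** Your equal and opposite currents show that the pore does not rectify, so yes, carry on at −0.5 V. Polarity matters in rectifying aptamer pores, where changes in charge density and ion permeability tend to cancel on the high-current branch and add on the low-current one. Your pore has no such distinction, and reversing the voltage would give the same fractional response.

Measure each unknown in matching buffer, calculate (I − I_blank)/I_blank, and read its concentration from your existing curve, staying within the calibrated range.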